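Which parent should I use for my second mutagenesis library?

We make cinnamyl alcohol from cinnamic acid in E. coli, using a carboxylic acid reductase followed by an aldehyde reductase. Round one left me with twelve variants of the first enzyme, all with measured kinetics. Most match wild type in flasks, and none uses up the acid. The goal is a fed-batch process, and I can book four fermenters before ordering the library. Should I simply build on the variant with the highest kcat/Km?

Let the fermenters choose the parent, because you don't yet know whether you need more activity or less. At fermenter flux, cinnamaldehyde may form faster than it is cleared, injuring cells and being oxidized back to acid. An overactive enzyme can therefore leave acid behind too. Flasks run at lower flux and can hide this, so your library could head in the wrong direction.

Keep every variant with normal growth and a flask titer comparable to wild type or better, regardless of leftover acid. Order them by v = kcat × S/(Km + S) across plausible substrate levels S, checking kcat/Km too. Ferment wild type, the top flask producer, the slowest variant you kept, and one in the widest remaining activity gap. Record product, acid and biomass over time, plus aldehyde if you can.

If lower activity improves growth and conversion, suspect overload and check by reducing expression. Evidence for slow variants is thin, so yours may lose. Replicate whichever wins and confirm it in fed-batch before ordering the library. If it stalls during feeding, examine the aldehyde reductase and its cofactor first.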